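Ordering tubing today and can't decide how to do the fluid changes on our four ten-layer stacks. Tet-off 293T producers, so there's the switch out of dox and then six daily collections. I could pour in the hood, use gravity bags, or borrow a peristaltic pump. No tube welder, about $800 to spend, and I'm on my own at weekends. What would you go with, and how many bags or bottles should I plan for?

I'd borrow the pump and use autoclavable bottles with dip tubes and vent filters, making connections in the hood. That's manageable alone and avoids disposable bags eating your budget.

Assuming 1 L per stack, plan on the following:

1. You'll collect 24 L and need 24 L of dox-free medium for the switch and five refeeds, plus 4 L if you discard the first day's medium before starting collections. At around 1 ng/mL dox, just drain and refill. The medium changes dilute it enough, and rinsing can loosen cells and cost yield.
2. Get ten 2 L bottles (four feed, four harvest and two spare) and a 10 L waste carboy. This assumes daily processing and autoclaving, so borrow eight more if you can't autoclave at weekends. Storing all the harvests takes another 24 one-litre bottles.
3. Order four stack transfer caps, vent filters, clamps, autoclavable quick connectors and about 15 m of platinum-cured silicone. A 1/4 inch bore is typical, but check the wall thickness against the pump head. Price the caps first, and borrow bottles if money is tight.

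Fill at about 200 to 300 mL/min, since 293T sheets lift easily, and refill each stack before draining the next. Give each its own line to contain contamination, and rehearse with water.

Gravity is the best fallback if the pump isn't available every day, using the same bottles raised above the stacks with a primed siphon.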